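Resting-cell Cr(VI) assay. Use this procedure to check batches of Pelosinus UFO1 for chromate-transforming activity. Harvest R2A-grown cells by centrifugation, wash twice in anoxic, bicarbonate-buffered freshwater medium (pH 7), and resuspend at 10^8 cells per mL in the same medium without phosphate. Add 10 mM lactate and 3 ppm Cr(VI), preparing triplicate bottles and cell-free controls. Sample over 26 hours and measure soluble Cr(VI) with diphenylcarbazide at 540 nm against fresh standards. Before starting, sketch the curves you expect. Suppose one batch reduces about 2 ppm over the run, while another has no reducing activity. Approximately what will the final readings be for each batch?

Diphenylcarbazide reports the Cr(VI) remaining in solution, so any removal looks like reduction. The cell-free bottles lack cell surfaces, meaning that passive sorption would not cancel in the comparison. Its likely size is small, however. A suspension of 10^8 cells per mL contains roughly 30 to 100 mg of dry biomass per litre, so removing 2 ppm would require about 20 to 70 mg of chromium per gram. Uptake on that scale is associated with strongly acidic conditions. At pH 7, both chromate and the cell surface are negatively charged, and the medium supplies a large excess of competing anions. Even 1 mg per gram would remove only about 0.1 ppm or less.

Chemical reduction is another possibility, but lactate reacts very slowly with chromate at neutral pH, two washes remove most R2A components, and no reductant such as sulfide or cysteine is specified. Any loss caused by the medium would also appear in the cell-free bottles.

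Samples also differ from the standards in containing cells and possibly bicarbonate. Removing cells before measuring soluble Cr(VI) eliminates their turbidity, and the usual excess of acid overcomes the buffer. A time-zero reading near 3 ppm confirms that the calibration carries over.

The active batch should therefore decline from about 3 ppm to about 1 ppm at 26 hours, perhaps slowing as the run proceeds. The inactive batch should give an almost flat line ending near 3 ppm, at most slightly below the cell-free controls.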